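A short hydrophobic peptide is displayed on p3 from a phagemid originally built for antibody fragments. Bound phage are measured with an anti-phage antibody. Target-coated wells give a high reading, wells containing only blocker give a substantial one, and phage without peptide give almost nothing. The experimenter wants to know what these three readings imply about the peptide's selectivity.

Antibody vectors often put about 25 tag and spacer residues behind the insert. Conceptually, then, background = vector contribution + peptide contribution + peptide-linker contribution. Omitting the peptide removes the last two together, so a clean control cannot distinguish them. Separating them requires changing the linker while retaining the peptide.

Therefore, join it to p3 through three alanines, deleting the tags and amber codon. Titrate both constructs and their empty vectors at equal virion concentrations on both surfaces. Lower background with preserved target binding implicates the original fusion. Evidence for generality is thin, so check each peptide.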